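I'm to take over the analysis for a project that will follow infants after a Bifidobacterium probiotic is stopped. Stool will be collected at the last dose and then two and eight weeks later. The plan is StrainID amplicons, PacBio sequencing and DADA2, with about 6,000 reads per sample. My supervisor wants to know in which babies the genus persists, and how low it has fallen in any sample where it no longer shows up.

Before anything else, I need to put a mock community containing our probiotic strain through the whole workflow, in duplicate. I'll add other bifidobacteria and common infant gut genera at known proportions.

It's tempting to turn zero out of 6,000 into less than 3/6,000, or 0.05%. But long 16S-ITS-23S profiles can lose an abundant genus completely while picking it up in other samples. A positive at the last dose wouldn't validate a zero at week eight, and I could end up describing clearance in a well-colonised baby. The evidence for such losses is narrow, and other labs' experience is mixed, so I have to find out how our own setup behaves.

I'll align the mock reads to the known sequences before and after filtering, and look through whatever remains unassigned. To pass, both final profiles must show every member near its expected level.

If Bifidobacterium is in the raw reads and disappears later, I'll fix the pipeline and repeat the check. If it never reaches the raw reads, I'll need an independent assay that does detect it in the mock before I can confirm absence in stool.

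Apparent clearance is our key outcome, so I'll also check those samples, and their overall composition, with V3–V4 short-read sequencing of bead-beaten DNA. That approach recovers mock genera that long reads miss. It also collects more background, so blanks go in too. Its detection limit isn't established, which means targeted qPCR when my supervisor needs a confirmed numerical ceiling.

My reporting rule is settled. With a passing mock, I'll accept depth-based limits for the strains it contains. If it fails, or for strains it doesn't cover, I'll write "not detected by this workflow" and make no claim of clearance or maximum abundance until an independent assay backs it.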